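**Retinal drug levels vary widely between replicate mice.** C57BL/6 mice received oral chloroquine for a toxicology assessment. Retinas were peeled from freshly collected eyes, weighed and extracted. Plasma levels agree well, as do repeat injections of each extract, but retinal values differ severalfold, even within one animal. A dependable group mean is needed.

Suspect adhering pigment, which concentrates chloroquine. A 1% admixture of tissue a hundred times richer in drug doubles your reading. Collect any ocular fluids before enucleation, then firm the globe in 10% neutral buffered formalin at room temperature so that the retina peels away more cleanly. Ninety minutes suits rats, so adjust the time for mice using histology. Pigmented eyes appear to lose little drug, but evidence is limited. Compare pooled posterior tissue from fixed and fresh fellow eyes, remembering that this cannot reveal shifts between layers.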